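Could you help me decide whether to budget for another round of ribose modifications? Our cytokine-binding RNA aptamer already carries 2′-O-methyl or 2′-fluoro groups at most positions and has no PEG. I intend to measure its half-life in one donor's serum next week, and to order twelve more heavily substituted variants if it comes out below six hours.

The same aptamer can miss six hours in one human serum and last over ten times longer in another. Test that donor's serum plus at least three others, all treated alike without heat inactivation. Quantify intact RNA on denaturing gels from duplicate 37 °C incubations at 0, 0.25, 1, 4 and 24 hours. Run PEG-free pegaptanib oligonucleotide too, as an indicator of harsh serum and never as a target to beat. Where half-lives differ severalfold, start by retaining every serum and comparing the two molecules within each. Hold the order until any rapid decay recurs in freshly collected samples.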